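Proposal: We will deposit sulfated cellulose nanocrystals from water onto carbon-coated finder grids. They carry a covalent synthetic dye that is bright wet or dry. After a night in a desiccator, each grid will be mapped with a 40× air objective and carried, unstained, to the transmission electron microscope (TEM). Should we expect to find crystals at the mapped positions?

Review: This plan identifies objects by where they lie, and it includes an evaporation step. Retreating liquid drags loose particles and gathers them together, so any map made beforehand can become useless. That is the difficulty with GFP-labeled nanocrystals. Because they dim on drying, they are photographed wet, and need about 1% gelatin to keep their places until TEM.

Here, however, the water leaves in the desiccator, before either picture is taken, and the dye tolerates this. Whatever rearrangement occurs is over by the time you map the grid, and nothing rewets it afterward. Both instruments therefore see the same deposit.

Yes, expect the spots to correspond to crystals or groups of crystals, with TEM telling you which. Deposit from water, dry, map and transfer as proposed.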